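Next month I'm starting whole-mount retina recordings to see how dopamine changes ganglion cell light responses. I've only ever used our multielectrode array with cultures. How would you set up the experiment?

Assuming mouse, I'd dark-adapt overnight, dissect under infrared, remove the vitreous thoroughly and mount the retina ganglion side down under a dialysis membrane. Perfuse carbogenated Ames' medium at 4 to 6 mL/min and 32 to 34 °C, and let it settle for 45 minutes.

Repeat calibrated flashes, contrast steps and checkerboard noise through baseline, 15 minutes of 10 to 20 µM dopamine, and at least 30 minutes of washout. Make dopamine fresh with 100 µM ascorbate, included in controls too. Keep background light and time of day fixed, since both alter endogenous dopamine, and run vehicle-only retinas for drift.

Compare spike-sorted cells by type, with animals as replicates. If effects are small, try 10 µM SCH 23390 to reveal existing D1 tone, which could leave added dopamine little to do. If the tone is strong, retest the same dose in retinas depleted with the synthesis inhibitor alpha-methyl-p-tyrosine. Practice mounting first, and consider a perforated array if contact is poor.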